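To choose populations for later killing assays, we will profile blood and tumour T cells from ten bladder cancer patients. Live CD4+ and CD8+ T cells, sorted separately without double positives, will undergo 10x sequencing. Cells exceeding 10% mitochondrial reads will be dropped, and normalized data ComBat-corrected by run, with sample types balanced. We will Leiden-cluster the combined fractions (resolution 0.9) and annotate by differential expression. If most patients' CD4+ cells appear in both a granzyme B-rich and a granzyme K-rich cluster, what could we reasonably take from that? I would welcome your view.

The main question is whether joint clustering could manufacture cytotoxic CD4+ populations. CD8+ cells will probably dominate the granzyme-rich clusters and help set their boundaries, so some borderline CD4+ cells may be assigned to them. However, clustering does not add transcripts to a cell. CD4+ cells land there because their own expression resembles that of their neighbours. To overturn the reading, most would have to be granzyme-negative cells joining through shared activation or memory genes, in both clusters and in most patients. That is unlikely, particularly as granzyme B and granzyme K expression are both established features of human CD4+ subsets. Joint clustering is more likely to affect the exact proportions than the existence of these states, and inspecting uncorrected GZMB and GZMK counts in the CD4+ cells will show how much.

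A second possibility is that these are misidentified CD8+ cells. Here lineage comes from surface-protein sorting with double positives excluded, so it does not depend on patchy detection of CD4 transcripts. Sorting errors, typically around a percent or two, could explain a handful of cells but not substantial recurring populations. Separate fractions also leave little opportunity for CD8+ doublets or ambient RNA to enter CD4+ libraries. With sample types balanced across runs, ComBat is unlikely to create both programmes.

The reasonable reading is that these patients commonly have CD4+ T cells in two cytotoxic-like transcriptional states, one rich in granzyme B and one in granzyme K, resembling their CD8+ counterparts. Both are sensible candidates for killing assays, with their blood and tumour frequencies guiding the source and differential expression suggesting surface markers for live sorting. The granzyme B population is the stronger candidate for direct killing if it also expresses perforin. The clusters do not establish separate lineages, tumour specificity or killing itself, which the later assays must address.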